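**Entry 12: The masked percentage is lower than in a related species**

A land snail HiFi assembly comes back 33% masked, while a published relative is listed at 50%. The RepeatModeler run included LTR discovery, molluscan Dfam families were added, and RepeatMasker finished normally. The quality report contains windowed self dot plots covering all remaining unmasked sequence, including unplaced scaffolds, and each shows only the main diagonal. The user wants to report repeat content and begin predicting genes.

**Diagnosis.** This workflow gives a misleadingly low total when an assembly contains long satellite arrays that neither library discovery nor RepeatMasker's short-unit search recognizes. Those arrays remain in the unmasked sequence, where they produce dense squares or closely spaced parallel lines in self dot plots. They call for a standalone tandem search after hardmasking interspersed repeats.

Here, all the unmasked sequence has already been plotted, and it shows no periodicity. There is no substantial body of overlooked arrays to recover. Accept the RepeatMasker result and continue normally.

**Procedure.**

1. Convert the RepeatMasker coordinates to zero-based BED format. Sort and merge them so that each base is counted once.

2. Settle which scaffolds belong in the assembly. Long unplaced scaffolds with almost no repeats may be bacterial, so check their taxonomy before including them.

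3. Divide the merged repeat length on the retained scaffolds by their total length. If nothing was removed, the answer stays at about 33%. Give a separate summary for unplaced sequence.

4. Run `bedtools maskfasta -soft -fi assembly.fa -bed repeats.bed -fo assembly.soft.fa` on the original sequence.

5. Verify that coding exons with transcript support are mostly left in uppercase, and then start gene prediction on the softmasked file.

6. If you will publish percentages for LINEs or other classes, compare them with an independent pipeline such as HiTE and give ranges. Classification depends on the software even when the overall figure is sound.

**Reporting.** State the program versions, library and denominator, and describe the number as the repeat content of this assembly. Related species can truly differ, and published values also reflect different assembly and annotation methods. The relative's 50% is not a target, so do not scale your figure or loosen thresholds to approach it.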